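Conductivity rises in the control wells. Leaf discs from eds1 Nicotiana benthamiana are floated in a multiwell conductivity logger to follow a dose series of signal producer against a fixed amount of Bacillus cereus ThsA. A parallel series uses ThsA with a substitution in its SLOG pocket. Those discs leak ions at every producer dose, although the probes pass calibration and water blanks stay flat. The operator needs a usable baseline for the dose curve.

The likely cause is the control protein. The SLOG domain seems to double as a brake, so a substitution intended to stop sensing can switch ThsA on and kill the tissue. Subtracting these wells would hide a real response.

1. Leave out the producer and compare the mutant with wild-type ThsA. Include empty vector, inactive ThsA N112A and a constitutive NADase, all at the same total inoculum.
2. Sample NAD+ and protein at about 40 hours, then log leakage from day three. Conductivity alone can miss raised activity, since partial depletion need not kill.
3. Record the mutant as autoactive if it depletes more NAD+ than wild type at comparable abundance. If NAD+ is near the detection floor, lower expression before testing whether producer adds anything.
4. Add N112A to the pocket mutant. Depletion and death should both disappear if catalysis is responsible.
5. Rebuild the baseline from wild-type ThsA plus catalytically dead producer at each dose.

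Do not simply switch to another pocket residue, because that mutant may be overactive as well.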